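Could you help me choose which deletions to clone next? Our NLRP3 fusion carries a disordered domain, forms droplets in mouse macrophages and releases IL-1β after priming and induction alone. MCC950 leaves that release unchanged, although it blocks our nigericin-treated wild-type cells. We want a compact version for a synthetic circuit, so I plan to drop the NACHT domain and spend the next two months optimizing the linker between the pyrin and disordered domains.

Keep the NACHT domain until you have tested whether it is needed. MCC950 stabilizes its closed conformation, which forced clustering appears to loosen. A droplet-forming fusion can therefore ignore the drug and still depend on the domain you plan to delete.

Clone a Walker A mutant first, to disable ATP binding. Meanwhile, treat the existing line with CY-09 (1.5–6 µM), oridonin (0.5–2.5 µM), RRx-001 (0.1–0.5 µM) or G5 (0.3–1.25 µM), starting 30 minutes before LPS and inducer. Measure IL-1β about 11 hours later as 100 × treated/vehicle. Count only doses that spare a trimerized pyrin domain, and use R258W to confirm that MCC950 works on this schedule.

If the other drugs inhibit and the mutant is expressed but silent, your fusion signals through NACHT, so trim elsewhere. A pyrin-only version would be a different device needing its own validation. If activity survives both tests, the deletion is reasonable. Few fusions have been characterized this way, so get your own answer before ordering linkers.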